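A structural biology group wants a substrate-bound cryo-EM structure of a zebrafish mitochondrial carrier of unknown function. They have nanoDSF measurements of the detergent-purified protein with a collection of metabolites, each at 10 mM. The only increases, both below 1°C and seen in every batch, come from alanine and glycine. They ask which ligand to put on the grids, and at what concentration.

The telling detail is that the hits are glycine and alanine, which at 10 mM can stabilize carriers nonspecifically by approximately 0.5–1°C. For protein p at concentration c, write:

ΔTm(p,c) = Tm(p,c) − Tm(p,0) ≈ S(p,c) + N(c) + error.

Here S reflects recognition and N is general stabilization. Replication reduces the error but leaves N. Raising c can increase both terms. Similar compounds may share N, and inactive compounds say nothing about its size for these two.

Separating the terms requires proteins for which S should be zero. Measure phosphate, dicarboxylate and ADP/ATP carriers alongside the target at 10 and 50 mM, using matched conditions and independent preparations. At each concentration:

S(target) ≈ ΔTm(target) − mean ΔTm(other carriers).

N varies somewhat between proteins and has been characterized in few, so judge this difference against the spread among those carriers and the preparation error.

A clear excess supports binding and justifies a liposome transport test before making grids. Without one, neither ligand is justified at any concentration, and the group should screen more widely.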